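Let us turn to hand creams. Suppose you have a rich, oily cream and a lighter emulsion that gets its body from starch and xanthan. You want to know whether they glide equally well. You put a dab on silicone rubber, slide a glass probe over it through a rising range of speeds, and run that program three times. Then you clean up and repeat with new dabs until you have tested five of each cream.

Which curves are replicates? Only those with the same history are, because rubbing can change a cream. At each speed, average the five first sweeps, then separately the five second sweeps and the five third sweeps. Compare the creams at each stage.

Resist throwing away the first as running-in. In food emulsions, thickened low-fat products can lose friction faster than rich ones, so an initial gap nearly closes. Whether your creams behave that way needs checking: calculate (first − third)/first at each dab's friction peak, and compare the two products.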